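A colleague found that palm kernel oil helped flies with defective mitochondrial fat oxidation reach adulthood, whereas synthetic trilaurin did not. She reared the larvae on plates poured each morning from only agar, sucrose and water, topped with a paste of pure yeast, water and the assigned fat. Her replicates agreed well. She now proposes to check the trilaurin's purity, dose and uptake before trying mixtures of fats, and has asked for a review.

A gap between an oil and one of its components can arise because the component is impure, underdosed, poorly absorbed, dependent on a partner or simply inactive. It can also arise when the medium contains a mitochondrial stressor such as the preservative nipagin. That burden, combined with mild toxicity from the synthetic preparation, may hide a benefit, although the evidence comes from just one fly mutant. On such food, one would first compare diets with and without the preservative in mutants and healthy flies.

Her plates and paste, however, contain only agar, sucrose, yeast, water and the test fat. There is no preservative to remove, and her proposal is the right one. She should proceed in this order.

1. Confirm the identity and purity of the trilaurin, and obtain a second lot if either is doubtful.

2. Calculate how much lauric acid the effective oil dose supplies. Test trilaurin at the equivalent amount and on either side of it, alongside unsupplemented and oil-fed groups.

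3. Give healthy larvae the same diets, since reduced survival would suggest harm that could offset rescue.

4. Check feeding with a food dye, and measure laurate in tissue with the gut removed. Trilaurin is solid at rearing temperature, but that alone does not show failed delivery. Reformulate if uptake proves poor.

5. If uptake is adequate, combine trilaurin with other major fats from the oil.

She can begin with at least five independent plates of 25 first-instar larvae per condition, adding more if plates vary widely. Benefit is supplemented survival minus unsupplemented survival, with uncertainty estimated across plates. Any preparation that rescues should be compared with the oil before it is credited with the whole effect. If none does, she can report that trilaurin was insufficient at the doses and in the combinations tested.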